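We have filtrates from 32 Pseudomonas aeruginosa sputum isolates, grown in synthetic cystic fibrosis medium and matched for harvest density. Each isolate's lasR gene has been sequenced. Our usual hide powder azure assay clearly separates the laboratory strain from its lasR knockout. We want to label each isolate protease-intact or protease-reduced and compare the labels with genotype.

Most people would first threshold the hide readings. But dye release sums all hide-digesting activity, so it need not fall when LasR-regulated enzymes do. Other proteases might sustain it, though that is untested. Clinical mutants can therefore look intact even when the reference pair separates.

The call needs substrates that follow the regulated enzymes: casein reflects several, and elastin mainly reflects LasB. Measure skim milk clearing and Elastin-Congo Red digestion, calibrate against wild-type dilutions, and set cutoffs between proficient and deficient controls, blind to genotype. Two retained activities mean intact. Two low activities mean reduced, whatever hide shows. Repeat splits.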